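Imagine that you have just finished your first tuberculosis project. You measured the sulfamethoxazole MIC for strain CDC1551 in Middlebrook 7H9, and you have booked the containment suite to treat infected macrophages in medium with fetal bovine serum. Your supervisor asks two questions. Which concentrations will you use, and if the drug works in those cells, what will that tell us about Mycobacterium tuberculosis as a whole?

Both answers turn on vitamin B12. Your broth has none, but bacteria in macrophages seem to get it. B12 switches off one methionine synthase, MetE, and enables the other, MetH. Most strains simply change enzymes. CDC1551 cannot, because its MetH is broken. We infer that its folate piles up in the methylated form, just as your sulfonamide cuts off new supply. So your broth can undersell the drug, while your macrophages can oversell it for the species.

Put H37Rv, whose MetH works, beside CDC1551, and give each three dilution series. Leave one plain, add B12 to the second, and add B12 with 1 mM methionine to the third. Try 1 µM cyanocobalamin first, then titrate until the MIC stops moving. Check that every condition grows without drug.

Now divide the first MIC by the second. Expect a big number only for CDC1551. If the third MIC stays low, methionine hunger is unlikely to explain it. Few strains have been examined, so take both into macrophages, with doses spanning these MICs.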